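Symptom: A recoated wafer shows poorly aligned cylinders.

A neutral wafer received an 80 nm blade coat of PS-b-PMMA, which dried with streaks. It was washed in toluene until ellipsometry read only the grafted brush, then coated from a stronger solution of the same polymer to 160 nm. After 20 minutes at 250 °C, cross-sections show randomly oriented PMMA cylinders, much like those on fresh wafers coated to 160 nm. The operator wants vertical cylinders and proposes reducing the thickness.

Diagnosis: The operator's reading is sound, and this should be handled as an ordinary thick film. Neutral surfaces can favor vertical cylinders nearby without controlling the whole interior.

A previous coat matters when it remains beneath the new one. In that case, each layer can apparently develop domains before the two mix, and the resulting orientation may persist through a long bake. One would then predict from the individual thin layers and how they join. Here the wash took the wafer back to its brush. All 160 nm arrived in one pass, so there is no boundary within the block copolymer. The resemblance to fresh wafers agrees with this.

Remedy: Lower the solution concentration to prepare a few thinner single coats, including one near 80 nm. Measure each dry thickness and keep the substrate treatment and anneal unchanged. Examine cross-sections, since top views can hide tilted domains, and choose a thickness that gives vertical cylinders throughout. If thin films also align poorly, check the brush's neutrality and the actual hotplate temperature.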